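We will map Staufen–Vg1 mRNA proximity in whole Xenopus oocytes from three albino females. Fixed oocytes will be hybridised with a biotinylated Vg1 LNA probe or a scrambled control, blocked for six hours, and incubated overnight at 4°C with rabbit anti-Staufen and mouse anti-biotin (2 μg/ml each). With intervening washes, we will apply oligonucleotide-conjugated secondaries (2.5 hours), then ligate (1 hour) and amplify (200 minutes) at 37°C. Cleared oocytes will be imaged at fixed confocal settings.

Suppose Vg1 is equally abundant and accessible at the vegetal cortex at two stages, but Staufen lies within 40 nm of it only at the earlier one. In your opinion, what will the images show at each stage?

Proximity ligation was developed for thin cultured cells and sections, where reagents arrive quickly and light passes freely. A Xenopus oocyte can exceed a millimetre across and accumulates yolk as it grows, so an older oocyte could appear negative through poor penetration or optical loss. Here, however, the target lies within a few micrometres of the surface and is stipulated to be equally accessible. Incubations lasting hours should suffice at that depth. Albino females remove the pigment problem, and clearing reduces yolk scattering. A dark deep interior would be hard to interpret, but the vegetal cortex can be compared when it faces the objective.

The method also relies on low background. Yolk autofluoresces, and oocytes contain endogenous biotin that the mouse antibody could recognise. To erase the stage difference, either would have to mimic a concentrated cortical signal. Autofluorescence generally gives a diffuse or platelet-shaped glow, distinguishable from bright rolling-circle products. Endogenous biotin produces a product only when a Staufen-bound antibody is also nearby, so scattered spots are more likely than a dense cortical band. Both backgrounds would appear in scrambled controls of the same stage.

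Abundant Vg1 alone cannot generate signal, because forming the DNA circle requires both secondary antibodies within a few tens of nanometres. Under the stated supposition, that condition can be met at the cortex only in the earlier oocytes, although only a fraction of the pairs will be detected.

The earlier stage should therefore show bright puncta concentrated at the vegetal cortex, possibly merging into a patch or crescent. The later stage should show little or no cortical signal above its scrambled control, despite containing just as much Vg1 there. Scrambled controls should show only sparse spots, perhaps with more yolk glow in older oocytes.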